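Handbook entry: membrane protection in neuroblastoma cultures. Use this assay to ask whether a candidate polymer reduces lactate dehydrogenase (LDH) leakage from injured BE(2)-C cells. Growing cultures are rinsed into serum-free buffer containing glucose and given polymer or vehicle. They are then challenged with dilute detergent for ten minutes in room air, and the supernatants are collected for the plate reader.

1. Use the serum-free buffer, which lowers background. Serum withdrawal can mask hypoxic injury, apparently by reducing ATP spent on translation, but detergent disrupts membranes directly, so that concern does not apply.
2. Calculate percent release as 100 × (sample − blank)/(maximum − blank), with matched cell-free blanks and fully lysed wells to correct for background and cell number. Compare polymer with vehicle as usual.
3. If you adapt this assay to hypoxia, pilot with and without serum, because the masking is known from one line and results elsewhere are mixed.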